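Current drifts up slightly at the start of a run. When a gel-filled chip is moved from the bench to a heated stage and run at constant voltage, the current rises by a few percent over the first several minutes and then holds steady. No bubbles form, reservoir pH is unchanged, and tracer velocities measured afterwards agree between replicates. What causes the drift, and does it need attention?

The drift is almost certainly the chip warming to stage temperature, and it is harmless. Buffer conductivity rises by about 2% per degree Celsius as viscosity falls, so at constant voltage the current climbs until the temperature settles. The plateau, stable pH and matching velocities all point to a healthy run.

Carry on as you are, taking measurements once the current is steady. If you need the first few minutes of data too, let the chip sit on the stage for about ten minutes before applying voltage, with the reservoirs covered to limit evaporation.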